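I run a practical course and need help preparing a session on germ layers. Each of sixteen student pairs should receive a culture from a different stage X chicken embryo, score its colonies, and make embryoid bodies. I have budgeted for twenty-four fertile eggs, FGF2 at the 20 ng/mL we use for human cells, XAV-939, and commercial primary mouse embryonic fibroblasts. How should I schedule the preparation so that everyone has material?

Change the feeder order to STO cells before fixing any dates. Chicken blastoderm largely differentiates on primary fibroblasts in this kind of medium, so your eggs might supply only two or three pairs. On STO, you can reasonably hope for three quarters or more to succeed. Add IWR-1 alongside XAV-939 to improve the odds further, and cut FGF2 to 4 ng/mL, because your human dose impairs passaging.

Several weeks ahead, expand the STO, treat it for two hours with 10 µg/mL mitomycin C, then wash and freeze it. Do a practice run to settle inhibitor doses and egg numbers, as these expectations have not been confirmed widely.

On the eve of dissection, thaw feeders into gelatin-coated 24-well plates. Next day, seed one gently dispersed area pellucida per well, and replace the medium every day. Two to three days later, lift the colonies with five to seven minutes of Accutase and replate them on new STO in 12-well plates.

Hold the class soon after that transfer. The cultures are short-lived, so derive them afresh for each course.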